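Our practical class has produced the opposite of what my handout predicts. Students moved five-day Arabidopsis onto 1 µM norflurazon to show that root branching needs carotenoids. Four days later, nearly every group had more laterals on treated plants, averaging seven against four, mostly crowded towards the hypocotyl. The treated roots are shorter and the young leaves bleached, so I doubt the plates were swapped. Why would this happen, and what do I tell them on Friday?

Most likely, your students saw one half of a two-part response. Blocking phytoene desaturase, norflurazon's target, increases laterals on the root that existed at transfer and reduces them on root grown afterwards. The increase appears to come from a temporary rise in root auxin, which also slows the primary, although that link is clearer for fluridone than for norflurazon. Five-day seedlings already carry branch sites and primordia in the upper root, ready to respond, which fits the crowding near the hypocotyl. Your handout's prediction applies to new growth and to plants that lack carotenoids from germination.

Lower ABA, which is made from carotenoids, or stress signals from bleaching tissue are less likely explanations. I agree that the plates weren't swapped.

If you still have the seedlings, count laterals separately above and below the position of the tip at transfer, estimating it from typical five-day root length if nobody marked it. I would expect more than in controls above and fewer below. Then clear about ten roots per treatment and count primordia plus emerged laterals in the upper region. Similar totals mean earlier emergence, whereas a higher treated total suggests extra initiation. If you only have photographs, plotting each lateral's distance from the hypocotyl still makes a good exercise.

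Next time, mark the tips at transfer, match the solvent in the controls and score the two zones after three or four days. Recount at seven or eight if controls have few laterals below the mark, keeping the zones separate because they can cancel in a total. Cutting off the root tips and counting about three days later helps reveal the sites available in the new growth. Pilot 0.1, 0.3 and 1 µM first, since you need a dose that lets roots keep growing. Some untreated seedlings with their tips removed at transfer would show what stopping the primary does by itself.

On Friday, I would say: "Your result is reproducible, and my prediction was too broad. The herbicide probably caused a burst of auxin that increased branching on the old root, while root grown without carotenoids branches less. Our count mixed the two. How would you test that?"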